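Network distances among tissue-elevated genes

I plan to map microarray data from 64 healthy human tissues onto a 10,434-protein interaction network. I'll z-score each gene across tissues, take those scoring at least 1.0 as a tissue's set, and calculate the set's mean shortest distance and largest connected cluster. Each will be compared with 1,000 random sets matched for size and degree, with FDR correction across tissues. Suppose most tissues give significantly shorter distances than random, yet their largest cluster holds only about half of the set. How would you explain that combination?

The two measures ask different questions. Shortest paths can pass through any protein in the network, whereas a connected cluster requires an unbroken chain of set members. Two tissue-elevated proteins sharing a uniformly expressed partner are only two steps apart, yet can belong to separate clusters.

One concern is that well-studied hubs make a set look compact. Degree matching largely removes that explanation. Another is that the cluster fraction depends on set size. A threshold of 1.0 could select roughly a tenth to a sixth of genes, enough for even random sets to form sizeable clusters. Half is therefore not inherently low or high, and the planned random comparison supplies the right benchmark.

The likeliest explanation is that tissue-elevated proteins occupy a shared network neighbourhood, with one connected core and smaller groups or single proteins nearby. These are linked through broadly expressed proteins that the z-score excludes, while unmapped interactions and genes just below threshold add further breaks. There is no contradiction, and the result does not imply that the other half is functionally unrelated. This reading predicts that many excluded members will lie two steps from the core, more often than in the matched random sets.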